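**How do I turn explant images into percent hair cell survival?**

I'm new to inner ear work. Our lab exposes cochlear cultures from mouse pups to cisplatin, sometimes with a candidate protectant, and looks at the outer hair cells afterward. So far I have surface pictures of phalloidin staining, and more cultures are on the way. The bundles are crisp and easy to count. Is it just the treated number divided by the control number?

**Best answer**

The ratio is right, but after cisplatin you need to confirm that each bundle still has a cell body. The drug can take away the body and leave the top of the cell sitting in the epithelium. These decapitated remnants stain with phalloidin, so you would be counting some lost cells as survivors. Blinding won't fix that.

For the coming cultures, do the following.

1. Co-stain with anti-myosin VIIa so that you can see the bodies.
2. Use the same length and locations every time. A 220 μm stretch one fifth of the way in from each end works. Don't pool the two, because regions can differ in sensitivity.
3. Take z-stacks reaching from the bundles to the bottom of the cells, and scroll through them. A maximum projection can make a remnant appear to own an adjacent body.
4. Sort what you see into complete cells, bundles only and bodies only. Only complete cells enter the survival figure. Give bodies only their own column, since they could be damaged survivors.
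5. With all groups scored alike, take 100 × mean complete cells in treated cultures / mean complete cells in controls.

To see how much this mattered, let d = bundles without bodies / all bundles. Intact survival equals your bundle-based percentage × (1 − d treated) / (1 − d control). Expect a drop of a few points, which matters most for small effects or claims of total rescue.

Report your existing pictures as bundles remaining, in percent of control, and say that survival may be somewhat lower. Don't deduct a stock percentage, as the evidence for any particular rate is slim.

Bundles alone are usually adequate for gentamicin at 5 μM for 48 hours, where remnants are uncommon. For other drugs, doses or durations, check d in a double-labeled pilot. Adult and in vivo tissue may behave differently, and if many cells live on without bundles, the bias can reverse.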